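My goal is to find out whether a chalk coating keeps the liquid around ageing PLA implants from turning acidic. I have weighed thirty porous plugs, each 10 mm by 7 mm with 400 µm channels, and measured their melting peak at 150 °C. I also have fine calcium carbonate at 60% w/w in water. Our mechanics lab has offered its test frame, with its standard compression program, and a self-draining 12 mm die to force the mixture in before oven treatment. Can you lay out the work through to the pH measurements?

Set the crosshead to 100–200 mm/min for the entire pressing stroke. Standard compression programs usually move at a few millimetres per minute, which achieves the requested load while leaving the channels nearly bare. In a draining die, the mixture probably dries into an immobile paste before it can get inside, although each grain would fit easily. Since buffering capacity depends on how much carbonate a plug holds, your pH curves depend on this setting.

Begin by compressing one plug to locate yield, and choose a lower force so that the others keep their shape. Your die has an area of about 113 mm², so 1200 N, if the plugs tolerate it, gives roughly 10 MPa. Add about 1 mL of mixture per plug, run in displacement control directly to that force, and stop. Use an extra plug to see how far the frame overshoots, and compensate with an earlier stop signal while keeping full speed.

Transfer each plug to the oven still encased in powder, which props up the struts. Give it 45 minutes at 155 °C, as longer heating constricts the channels. Let it cool, remove loose chalk with 30 minutes of sonication in water, and dry it thoroughly.

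Next, record the weight each plug has gained. That gain should be roughly 6–8% of its finished weight. Half the loss in channel width gives the layer thickness, typically 10–30 µm. Split a plug to confirm that chalk reached the middle, and threshold electron images, where about 60% coverage is reasonable. The speed recommendation is provisional and your die may drain differently, so if uptake is low, vary only speed until the gain flattens out.

Finally, immerse coated and uncoated plugs separately in equal volumes of the same weakly buffered saline, with matched polymer mass and, as far as possible, matched heat history. Include liquid-only blanks, follow pH until the uncoated plugs acidify their liquid, and interpret each coated plug's curve against its measured carbonate content.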